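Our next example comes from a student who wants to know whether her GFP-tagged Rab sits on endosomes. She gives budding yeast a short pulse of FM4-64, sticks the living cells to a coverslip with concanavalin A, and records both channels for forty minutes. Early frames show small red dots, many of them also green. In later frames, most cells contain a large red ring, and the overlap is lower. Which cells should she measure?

She should measure all the healthy, well-focused ones. Some of you may hesitate because you remember Tetrahymena. When that ciliate is held under a coverslip, especially in polyethylene oxide, it can develop apparent multivesicular phagosomes that collect FM4-64. There, you inspect the dye channel and keep only cells with few or none.

But look at her organism. Budding yeast has a cell wall and does not phagocytose, so it has no phagosomes to fill. FM4-64 normally travels from its plasma membrane through endosomes to the vacuole membrane, and that is your ring. Rejecting cells with rings would mean rejecting cells for completing normal transport.

So she goes ahead in the usual way. She subtracts background and thresholds each channel separately. For each channel, she sums the intensity in pixels shared by both masks and divides by the intensity in that channel's own mask. Then she compares cells at matched times after the pulse. Overlap that appears early and fades as the dye reaches the vacuole is just what you would expect of an endosomal Rab.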